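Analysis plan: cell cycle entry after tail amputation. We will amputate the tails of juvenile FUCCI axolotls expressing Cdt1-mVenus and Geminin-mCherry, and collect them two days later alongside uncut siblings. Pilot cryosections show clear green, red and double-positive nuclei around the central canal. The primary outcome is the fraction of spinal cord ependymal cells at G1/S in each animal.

Give EdU for the final 12 hours before fixation, spanning G2 plus M (about 9 hours). Color alone is insufficient because this reporter is double-positive at G1/S and again from late G2 through mitosis. After setting mitoses aside, we will score EdU-negative double-positives as G1/S, since they have yet to replicate, and labeled ones as G2/M. The outcome is the double-positive fraction multiplied by its EdU-negative share. Results are mixed across labs, so we will verify that our mitoses are labeled and our green-only nuclei essentially unlabeled.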